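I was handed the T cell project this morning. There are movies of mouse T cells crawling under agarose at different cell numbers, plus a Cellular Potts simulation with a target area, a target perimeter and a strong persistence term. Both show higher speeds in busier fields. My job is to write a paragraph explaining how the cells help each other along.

Before explaining anything, I need to know whether these simulated cells can block one another. Neither size target keeps them connected, so strong propulsion might shred them and let the scraps through a crowd. Tracks would hide that.

I'll count connected pieces per cell, respecting wrapped boundaries, then redo every density with just a connectivity constraint added, checking that loners still crawl properly. The slope could flip. If the gain goes when the scraps go, I'll report an artefact. Speed rising without persistence would make me more suspicious still.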